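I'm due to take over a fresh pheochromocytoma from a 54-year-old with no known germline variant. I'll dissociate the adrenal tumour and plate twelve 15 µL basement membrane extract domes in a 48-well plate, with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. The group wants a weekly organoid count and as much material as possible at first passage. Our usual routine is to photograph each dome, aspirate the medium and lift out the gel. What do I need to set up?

The main thing I need is a wider view. In this kind of first plating, organoids emerge outside the dome, so our routine would leave them uncounted and uncollected.

I'll image wall to wall at 4×, through the floor and the gel's depth, starting on plating day so that I can exclude seeded aggregates. From about week two I'll look for small organoids beyond the edge. Inside, I expect a web around week three, which often contracts into a dense cluster around week four. That calendar comes from just one culture, so I'll allow for a slower donor and leave five to nine weeks for first passage.

My sheet gets three columns, for outside organoids, inside organoids and clusters, with one size threshold throughout. At each feed, two or three times weekly, I'll draw gently from a clear spot and inspect the spent medium before discarding it.

At harvest I'll save the medium, rinse the floor, dissolve the dome and rescan. The cluster contains scattered chromaffin cells, so it goes into the passage along with the organoids.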